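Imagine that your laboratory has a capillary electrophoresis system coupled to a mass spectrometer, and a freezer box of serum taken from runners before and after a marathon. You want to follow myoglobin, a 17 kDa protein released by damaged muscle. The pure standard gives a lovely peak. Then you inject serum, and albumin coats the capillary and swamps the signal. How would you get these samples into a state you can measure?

You can precipitate the abundant proteins with acetonitrile and keep the liquid. Think of two thresholds. Albumin comes down between roughly 50% and 60% solvent, while many proteins below about 30 kDa hold on longer. You work in the gap. Salt lowers the small proteins' threshold, and the gap closes. So the instinct to be gentle, with buffer and only 50%, can cost you myoglobin while leaving you albumin.

Write this down: one volume of serum, one of pure water, and three of acetonitrile. That makes 60%. Mix, give it ten minutes in a sonic bath at 20 °C, spin for ten minutes at 12,000 × g, and dry the supernatant under vacuum. Leave the urea on the shelf, because the solvent does enough unfolding.

Now, these thresholds rest on limited evidence, and serum carries salt of its own. Step from 45% to 70%, five points at a time, staining for albumin and blotting for myoglobin in both liquid and pellet. Take the lowest setting that separates them. If nothing does, dilute with more water.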